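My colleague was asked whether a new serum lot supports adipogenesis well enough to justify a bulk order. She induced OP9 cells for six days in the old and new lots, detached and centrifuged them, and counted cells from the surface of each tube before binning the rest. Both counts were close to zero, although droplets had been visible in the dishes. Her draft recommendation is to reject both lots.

These counts cannot justify rejecting either serum, because the adipocytes probably went into the bin. At this age, OP9 pellets can include every differentiation stage, from about 7 to 40 µm, with many cells exceeding 35 µm. Floating adipocytes do occur in mouse ear mesenchymal, human marrow stromal and C3H10T1/2 cultures, but what makes cultures differ is unknown.

She should repeat the harvest, checking top and bottom against unspun suspension, and compare lots by cell diameter and droplet morphology. For purified cells, she can skim and wash whatever layer forms, using gentle size sorting for pelleted adipocytes or particular sizes.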